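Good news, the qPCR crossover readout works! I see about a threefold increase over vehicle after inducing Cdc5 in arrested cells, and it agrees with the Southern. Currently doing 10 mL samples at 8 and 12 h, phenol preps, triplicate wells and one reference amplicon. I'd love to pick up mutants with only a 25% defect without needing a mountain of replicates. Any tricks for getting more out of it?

That's a good result, especially with the Southern agreeing. Your best gain will probably come from pairing samples to reduce culture variation. Split each culture into vehicle and induced halves, run wild type alongside every time, and compare the induced minus vehicle values on a linear scale.

A 25% defect takes your threefold signal to 2.5-fold, only about 0.26 cycles, so small errors count. Add a second reference amplicon, ideally matching the crossover product in length so that shearing affects both similarly. Pipette 4 to 5 µL of diluted template, keep comparisons on one plate, and run a dilution series to check efficiency and phenol inhibition. One large, aliquoted batch of Southern-quantified DNA makes a handy calibrator for every plate.

If the signal has plateaued by 12 h, screen at that time alone and spend the saved preps on independent cultures, which help more than extra wells. Freeze the 8 h pellets to check hits for delays, and keep the 10 mL volume. Check meiotic entry and Cdc5 induction too, since a shortfall in either mimics a modest defect.

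Then estimate your scatter from three or four wild-type cultures. If the induced increase varies by 10% (standard deviation), about four cultures per genotype will do, whereas 15% needs about seven. I'd screen with two or three and confirm candidates with fresh cultures.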